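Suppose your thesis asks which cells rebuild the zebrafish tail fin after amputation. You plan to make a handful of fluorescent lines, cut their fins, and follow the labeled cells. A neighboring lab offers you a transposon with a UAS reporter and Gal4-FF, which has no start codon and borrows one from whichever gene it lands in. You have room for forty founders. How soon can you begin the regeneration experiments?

Possibly never, with that plasmid. Borrowing a start codon means Gal4 is a fusion, made only as abundantly as its host protein, and a weakened activator may then show you nothing. So start with Gal4-VP16. You've heard it's toxic, but that concerns overexpression, and these fusion lines have appeared healthy. We know this from only one backbone, so test yours. Inject each version at 25 picograms, with and without 25 picograms of transposase mRNA, and view them on day three under the same settings. Reject a dimmer activator before you spend months raising fish.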